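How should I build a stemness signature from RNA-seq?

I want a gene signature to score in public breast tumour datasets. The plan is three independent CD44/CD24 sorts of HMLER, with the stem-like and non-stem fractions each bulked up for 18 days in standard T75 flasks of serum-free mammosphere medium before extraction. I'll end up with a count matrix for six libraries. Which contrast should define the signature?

Those 18 days attached in mammosphere medium matter more than the statistics. Within two weeks in that medium, the stem-like culture becomes mixed with epithelial CD24-high cells and the non-stem fraction dies. Your contrast would set a mixture against dying cells, and every tumour score would inherit the error.

Start instead with complete medium, which keeps both phenotypes for around a month. Use 1:1 DMEM:F12 plus foetal calf serum (10%), EGF (10 ng/mL), insulin (10 µg/mL), hydrocortisone (0.5 µg/mL) and penicillin/streptomycin.

The evidence is limited and not every lab gets the same result, so check before paying for libraries. Sort cleanly (above 99.5% works), give both fractions 14 days attached in each medium, and compare viability, morphology and CD44/CD24 with the fresh fractions. Confirm the markers again on extraction day, with parental cells as your gating reference.

Use complete medium if both populations stay healthy and distinct, or extract soon after sorting if neither medium works. Then fit the counts with sort and fraction as factors, and take your signature from the stem-like versus non-stem contrast.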